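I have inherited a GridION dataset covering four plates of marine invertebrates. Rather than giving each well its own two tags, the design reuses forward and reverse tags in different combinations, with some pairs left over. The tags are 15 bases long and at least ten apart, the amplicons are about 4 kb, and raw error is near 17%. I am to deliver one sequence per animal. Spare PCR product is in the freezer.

My biggest decision is how closely a tag must match. The spacing seems to permit four edits, but that assumes a correctly located tag with no more than four errors. These reads can exceed that, searches can hit flanking sequence, and indels can bring tags closer together. With reused tags, one wrong call can put a read in another animal's bin. I cannot count on polishing to repair that, and going from two edits to four could make the final error about ten times worse.

So I will demand both tags, each within two edits, and set the primer tolerance separately. After filtering by quality and length, I will count reads per animal. I need at least 30 and want 100 or more. For animals under 30 I can try three edits. If they still fall short, I will thaw the spare product and sequence it again.

Next I will cluster each bin or search it against a local reference library. Other animals from these plates would suggest index crossover. Fungi or gut contents may simply have amplified too, and tighter matching will not remove them. Only after that check will I build and polish the consensuses.

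Is my depth enough? I will repeatedly draw random subsets of several sizes from a few rich bins and compare their consensuses with independent references. If error is still dropping at my planned depth, we need more sequencing.

The evidence behind these cutoffs is narrow, so I will also demultiplex at several settings and stay below any jump in the share of reads in unused pairs or wrong taxa. Scoring against references with and without indels, I hope for around 0.1–0.2% error. If a well-covered sequence changes under looser matching, I will distrust the looser version. Should strictness cost too many reads, I will propose more widely separated tags of 20–30 bases for the next plates.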